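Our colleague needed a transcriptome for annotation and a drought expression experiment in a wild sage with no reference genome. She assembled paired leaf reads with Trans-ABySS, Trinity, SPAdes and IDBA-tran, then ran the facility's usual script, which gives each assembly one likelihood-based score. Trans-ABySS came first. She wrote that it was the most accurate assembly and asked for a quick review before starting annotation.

The claim of accuracy is not yet supported. The script reports RSEM-EVAL, which mainly follows completeness. Despite its size penalty, a heavily duplicated assembly with many false joins can come first. TransRate prefers correct, lean assemblies, even fragmented ones, and might nearly reverse her ranking. Experience across labs is mixed and the scores sometimes agree, so she should test this on the sage.

She should remove contigs under 200 bases from all four candidates and compute both scores from the same reads. Two separate measurements should then settle the choice. For full-length recovery, she should count complete BUSCOs and known proteins covered almost entirely by one contig. For redundancy, she should compare duplicated BUSCOs and TransRate's fraction of uncovered bases. A BUSCO completeness cutoff alone would not help, since duplicated genes count as complete.

For her purpose, it is reasonable to drop clearly incomplete or fragmented assemblies and take the least redundant of those with similar recovery. Her revised paragraph should give both scores and explain that trade-off.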